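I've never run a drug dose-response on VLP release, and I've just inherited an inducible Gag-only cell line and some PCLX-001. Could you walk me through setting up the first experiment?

I'd start with a broad dose range and one harvest, blotting Gag in both pelleted particles and cells. PCLX-001 inhibits the N-myristoyltransferases, so assuming your Gag is myristoylated, as HIV-1 Gag is, particle release should fall. Add drug before inducing, because Gag is modified during translation and existing protein won't be affected.

First, check for mycoplasma and confirm induction with the previous owner's conditions. For a Tet-on line, try 0.1 to 1 µg/mL doxycycline for 24 hours. Blot a twofold dilution series from this pilot to find your linear range.

Seed six-well plates to be about 50% confluent at treatment. From a 10 mM DMSO stock, stored in aliquots, prepare 1, 10, 30, 100, 300, 1,000 and 3,000 nM, keeping DMSO at 0.1% throughout. Include two vehicle wells and an uninduced well. Pretreat for about four hours, then replace with 2 mL of medium containing drug and inducer. Run a matching 96-well viability plate, since NMT inhibition becomes toxic with time.

After 24 hours, clear the medium at 500 g for five minutes and pass it through a 0.45 µm PES filter. Pellet equal volumes through 20% sucrose at 100,000 g for 90 minutes at 4°C, or try two hours at 20,000 g in a chilled microfuge. Mark where the pellet should be, as you won't see it, and resuspend in 40 µL of sample buffer. Lyse the cells in 200 µL of RIPA with protease inhibitors.

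Don't replace the spin with a p24 ELISA on whole medium. With this drug, total p24 can rise even as particles disappear, probably because unassembled Gag leaves the cells in soluble form. To see whether your line does this, save some medium before pelleting and compare its p24 with the pellet blot.

Blot for Gag (about 55 kDa for untagged HIV-1, with no processed p24), plus a lysate loading control. Calculate release as VLP Gag divided by VLP plus cellular Gag, correcting for the fractions loaded, and normalize to vehicle. You want release falling while cellular Gag and viability hold up.

If nothing changes, extend pretreatment overnight, with IMP-1088 as a positive control. If cells suffer, collect earlier. Once you've found the transition, tighten the doses around it and run three independent experiments before reporting an IC50.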